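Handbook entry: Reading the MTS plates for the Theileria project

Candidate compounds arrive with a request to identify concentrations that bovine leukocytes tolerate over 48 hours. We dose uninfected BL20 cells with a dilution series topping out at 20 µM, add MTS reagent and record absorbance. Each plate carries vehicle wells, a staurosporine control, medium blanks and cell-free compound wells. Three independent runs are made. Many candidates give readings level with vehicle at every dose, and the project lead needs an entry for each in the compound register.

These readings arise when metabolically active cells convert MTS into a colored product, so that absorbance within the linear range follows the amount of viable culture. In Theileria-transformed lines, trouble begins when that signal is taken to represent the parasite, whose load can drop substantially while the host continues to grow. Our BL20 cells are uninfected, and the request concerns what the leukocytes tolerate. The assay addresses that question, so analyze it in the ordinary way.

1. Inspect the controls. Vehicle wells should agree and fall within the linear range, and staurosporine should suppress the signal strongly. This shows that the plate could have revealed toxicity.
2. Compare the cell-free compound wells with the medium blanks. A colored or reducing compound can add absorbance and conceal cell loss, so use its own cell-free wells as the blank if they differ.
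3. Subtract the appropriate blank from each reading, because medium and reagent contribute background.
4. Calculate percent viability as 100 × (corrected treated absorbance / corrected vehicle absorbance). Use vehicle wells from the same plate, since seeding and development time vary between plates.
5. Average technical replicates within each run, then give the mean and spread across the three runs. The runs are the independent observations.
6. Fit a dose-response curve where viability falls through 50%, and report the CC50. Otherwise enter "CC50 above 20 µM," because an extrapolated value would be unreliable.
7. Record the highest concentration up to which readings stay within normal vehicle variation, since this is the tolerated range requested. For a flat series, write "no detectable loss of BL20 viability up to 20 µM at 48 hours." Naming the line and duration keeps the claim within what was tested.

A flat series on a valid plate is a finished result. Enter it in the register without adding parasite staining, as these wells contain no schizonts to count.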